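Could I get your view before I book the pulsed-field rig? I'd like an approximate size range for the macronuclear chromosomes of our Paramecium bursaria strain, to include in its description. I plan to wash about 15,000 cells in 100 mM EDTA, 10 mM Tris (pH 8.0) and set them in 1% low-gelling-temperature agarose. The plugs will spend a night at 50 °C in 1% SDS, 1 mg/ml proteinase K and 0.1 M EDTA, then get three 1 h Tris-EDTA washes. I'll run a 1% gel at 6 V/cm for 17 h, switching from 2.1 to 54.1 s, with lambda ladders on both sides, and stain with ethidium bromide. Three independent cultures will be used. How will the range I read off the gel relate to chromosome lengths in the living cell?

The first thing I'd weigh is breakage, which would make the chromosomes look shorter and more varied. Your cells are lysed inside agarose, however, where even megabase DNA is protected from shear. The 100 mM EDTA exceeds the cells' divalent ions, roughly millimolar at most, by a wide margin, and SDS and proteinase K diffuse through a plug in roughly an hour or two against an overnight incubation. Shifting the range would take about one break per molecule, which is unlikely if you embed promptly.

Loading also looks reasonable. At roughly 100–300 pg per macronucleus, you have 1.5–4.5 µg of DNA, ample for ethidium, and you can load a thinner slice if the lane looks heavy. Micronuclear DNA is a small fraction, and the walled algal symbionts should mostly resist this lysis.

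The range should therefore approximate the lengths in the living cell, so go ahead and book the rig. Expect a smear, which can reflect real length variation. Your programme resolves roughly 20–800 kb, but lambda ladders start at 48.5 kb, so add a 5–50 kb marker to size anything smaller. Report the range containing most of the DNA, since staining follows mass and rare or short chromosomes will be faint.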